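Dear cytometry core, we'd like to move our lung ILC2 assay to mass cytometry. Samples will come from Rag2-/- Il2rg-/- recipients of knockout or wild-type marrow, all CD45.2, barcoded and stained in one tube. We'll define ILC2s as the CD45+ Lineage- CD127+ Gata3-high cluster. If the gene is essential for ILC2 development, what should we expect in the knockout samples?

Staining variation between groups is the common concern, and your single barcoded tube takes care of it. However, the barcode identifies only the mouse, leaving resemblance to decide which cells came from the graft. Any classifier will group residents with newcomers if they match on the features it is given. Your knockout samples might thus show a small cluster even with a complete block, making an essential gene look merely helpful.

By fluorescence cytometry, some labs, though not all, find residual Lineage- CD127+ cells in these hosts' lungs, a portion of them Gata3-high. We suspect our instrument would see them too, so membership of that cluster won't prove donor origin.

Please send lungs from your own untransplanted, identically conditioned hosts for the same tube. Reserve channels for ST2 and CD25, which the residual cells lack, and require both. That gate should be essentially empty in untransplanted mice and populated in wild-type recipients. With a complete block, engrafted knockout recipients should match the untransplanted mice.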